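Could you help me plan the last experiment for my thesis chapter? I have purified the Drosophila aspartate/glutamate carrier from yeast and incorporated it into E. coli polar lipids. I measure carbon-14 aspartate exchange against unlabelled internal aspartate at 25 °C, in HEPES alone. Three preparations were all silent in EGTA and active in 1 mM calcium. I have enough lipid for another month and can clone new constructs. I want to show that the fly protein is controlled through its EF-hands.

Spend the month separating an effect on the protein from an effect on the lipid. Your membranes are anionic and have almost no salt around them. Chelating their divalent cations can eliminate uptake, and calcium will rescue it without any help from EF-hands. The essential changes are constant magnesium and a sensor-free control.

1. Clone the transport domain by itself. Also make a full-length version with its calcium-coordinating residues changed to alanine, and confirm that it folds.
2. Clean your solutions with 3 g/L Chelex before any magnesium goes in. ICP-MS, if available, will tell you how much calcium remains.
3. Give each protein 30 minutes in 50 mM EGTA plus 50 mM EDTA. Exchange it into 5 mM EGTA without EDTA, which would sequester your magnesium.
4. Form the proteoliposomes in 5 mM EGTA and approximately 3 mM ultrapure MgCl₂. Magnesium must stay present during gel filtration and washing.
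5. Make the calcium-free medium from 20 mM HEPES, pH 7.4, 5 mM EGTA and enough MgCl₂ for 1.5 mM free. In millimolar units, add 1.5 + 5 × 1.5/(Kd + 1.5), taking the apparent magnesium–EGTA Kd for your temperature, pH and ionic strength.
6. Make its partner with the same HEPES and EGTA, about 6 mM CaCl₂ and about 1.5 mM MgCl₂, since calcium-saturated EGTA binds little magnesium. Bring the pH back to 7.4.
7. Assay the transport domain first. Should it fail without calcium, titrate magnesium to a plateau and match that level in both media.
8. Measure initial rates for all three proteins, dividing by the moles actually incorporated.

Your claim holds if only the wild type responds. Similar stimulation of the truncation rules out the sensor as its source. If all three are equally active throughout, report no detectable regulation of self-exchange. The suspected membrane destabilisation has only indirect support from one carrier, so add a leakage assay if your chapter discusses the cause.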